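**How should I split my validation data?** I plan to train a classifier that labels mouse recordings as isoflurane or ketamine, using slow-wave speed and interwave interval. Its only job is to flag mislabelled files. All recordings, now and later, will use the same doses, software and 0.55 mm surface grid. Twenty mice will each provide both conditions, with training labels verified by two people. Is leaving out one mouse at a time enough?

**Best answer:** Errors in the training labels would be the usual worry, but your double verification covers that.

A subtler point is that you are separating groups by a calculated score, which can rise for reasons other than the one in its name. Widely spaced electrodes make intricate waves appear flatter and faster, probably by averaging conflicting timing gradients. This can lift isoflurane above ketamine, so a claim about propagation would need finer recordings, progressively downsampled, however planar the waves looked.

To mislead you, though, the number has to be interpreted as true speed. You only need it to predict a label. If unresolved complexity helps to distinguish the drugs, it is useful signal, and your future files will be sampled in the same way.

Go ahead with your split. Hold out both recordings from each mouse together, fit any scaling and thresholds on the other nineteen, and report the held-out error rate for each anaesthetic.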